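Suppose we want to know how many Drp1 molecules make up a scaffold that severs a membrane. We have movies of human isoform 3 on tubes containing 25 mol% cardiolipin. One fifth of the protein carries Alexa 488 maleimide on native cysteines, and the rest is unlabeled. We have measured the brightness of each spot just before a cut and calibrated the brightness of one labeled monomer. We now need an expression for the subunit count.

The usual estimate is N = I/(qf), with spot intensity I, monomer brightness q and labeled fraction f, but it assumes that labeled and unlabeled molecules assemble alike.

Let labeled molecules incorporate with relative efficiency e. Their scaffold share becomes p = ef/(ef + 1 − f), so I = Nqp. As e approaches zero, scaffolds darken while unlabeled subunits keep cutting. Fission therefore cannot validate the count. Only at f = 1 is that compensation removed, so test the probe alone.

Confirm that it remains on tubes after ten minutes of incubation and a wash. Then use malachite green to measure GTP hydrolysis with and without 25% cardiolipin liposomes. Calculate S = rate with liposomes/rate without, reject S near one, and compare absolute rates with wild type.

Standard Alexa 488 maleimide labeling essentially eliminates stimulation, so expect to record again. BODIPY-FL iodoacetamide can preserve it but may promote aggregation. GFP harms either end, although C-terminal mEGFP mixed 1:1 with unlabeled Drp1 can work. Laboratories disagree about the better end, so verify your preparation. Even passing does not prove e = 1, and counts remain estimates.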